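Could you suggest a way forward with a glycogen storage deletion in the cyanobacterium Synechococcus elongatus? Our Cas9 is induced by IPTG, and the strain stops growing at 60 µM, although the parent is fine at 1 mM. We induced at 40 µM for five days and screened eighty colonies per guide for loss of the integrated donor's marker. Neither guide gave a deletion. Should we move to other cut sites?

Try both guides at a much higher dose for a short time first. Your 60 µM limit applies to growth under continuous Cas9 expression. Cells may survive several times that briefly, and weak guides may need the extra Cas9. Eighty negative colonies only put the frequency below about 3/80, or 4%, under your conditions.

1. Grow the strains with selection and no IPTG.
2. Wash them and induce at 300 µM for one normal generation, omitting the donor antibiotic.
3. Let them recover on plates lacking both IPTG and that antibiotic.
4. Patch about 300 colonies per guide with and without the antibiotic, which gives a 95% chance of catching a 1% event.
5. Confirm sensitive clones by PCR from outside the arms and by sequencing, and check that no wild-type chromosome copies remain.

This approach has little testing behind it, so include 150 and 600 µM, no inducer and your old condition. Choose the best confirmed frequency that leaves enough survivors. Expect no gain if expression is already saturated or repair is limiting, and redesign only after this retest.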